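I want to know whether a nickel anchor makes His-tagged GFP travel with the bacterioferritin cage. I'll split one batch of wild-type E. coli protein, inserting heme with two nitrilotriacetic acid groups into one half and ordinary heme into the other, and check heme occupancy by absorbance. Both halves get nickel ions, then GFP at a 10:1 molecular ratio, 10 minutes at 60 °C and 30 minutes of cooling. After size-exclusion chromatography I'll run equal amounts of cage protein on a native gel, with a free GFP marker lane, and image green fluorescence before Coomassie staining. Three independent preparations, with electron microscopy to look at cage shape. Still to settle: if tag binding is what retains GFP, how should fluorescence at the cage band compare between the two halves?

Your two halves share the protein, nickel and heating, so the comparison turns on what the chelating groups add. The heme propionates face the cavity, which should put the anchors inside. At about 8 nm across, that cavity can hold GFP, but the pores are too narrow to admit it, so entry needs subunit exchange or partial opening. E. coli bacterioferritin can interconvert between dimers and cages, making entry during heating plausible, and GFP generally tolerates 60 °C. Poor opening would limit the yield, so a blank result would not disprove tag binding.

I would also consider whether ordinary cages could retain just as much GFP, through chance trapping or nickel bridging to surface residues. One molecule per cavity corresponds to roughly 6 mM, so GFP at tens of micromolar would be trapped by chance in only around 1% of cages. Scattered surface residues hold nickel and a His tag much less well than clustered NTA groups, and weakly attached GFP should largely leave during chromatography and electrophoresis. Neither route is likely to match working anchors.

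Finally, heme absorbs where GFP emits, and up to twelve hemes within a few nanometres could dim it substantially, perhaps by roughly tenfold. Trapped GFP would be quenched in both halves, however, provided your absorbance check shows similar occupancy. This costs sensitivity and prevents you from calculating loading against the free GFP lane, but it is unlikely to reverse the comparison.

If tag binding retains GFP, you should see clearly stronger green fluorescence at the cage band in the NTA-heme half, with little or none in the ordinary-heme half, at matched Coomassie intensity. Allow a long enough exposure, and check that the band is resolved from free GFP. That result would support anchor-dependent travel with the cage, although it would not by itself prove that GFP is inside.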